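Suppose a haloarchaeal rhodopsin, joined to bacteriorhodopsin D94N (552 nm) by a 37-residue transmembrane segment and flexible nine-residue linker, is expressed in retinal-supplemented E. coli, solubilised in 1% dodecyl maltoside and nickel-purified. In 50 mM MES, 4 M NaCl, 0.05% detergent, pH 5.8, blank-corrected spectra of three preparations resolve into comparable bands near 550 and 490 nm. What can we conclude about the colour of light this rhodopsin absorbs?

An absorbance spectrum reports every chromophore in the sample, so the question is which component owns each band. The bacteriorhodopsin D94N partner accounts for the band near 550 nm. If the test rhodopsin were missing, misfolded or unable to bind retinal, the expected spectrum would have that single main visible band, without a comparable one at 490 nm.

One possible alternative source is loose retinal or a host pigment. However, free retinal and unprotonated retinal Schiff bases absorb at roughly 360 to 380 nm, and contaminating cytochromes have their strongest band near 410 to 420 nm. Bacterioruberin does absorb around 490 nm and would matter in material from a haloarchaeal host, but ordinary E. coli does not make it. Scattering gives a sloping baseline rather than a resolved band.

Another possibility is that the partner produces both bands. D94N slows decay of the M intermediate, which could accumulate under illumination, but M absorbs near 410 nm. The acid form is shifted to the red and requires a much lower pH than 5.8, while detergent and dark adaptation typically move the peak by only about 10 to 20 nm. To explain this spectrum, roughly half the partner would have to shift by 60 nm while the rest stayed unchanged, which is unlikely under these conditions. Comparable bands are instead what two folded, retinal-loaded domains in a one-to-one fusion should give, since their extinction coefficients are broadly similar.

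The 490 nm band can therefore reasonably be assigned to the test rhodopsin. It absorbs blue-green light, with a maximum near 490 nm in this buffer and detergent, and would look orange to orange-red on its own. Overlap with the partner's band makes the exact maximum slightly uncertain but does not change the colour assignment.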